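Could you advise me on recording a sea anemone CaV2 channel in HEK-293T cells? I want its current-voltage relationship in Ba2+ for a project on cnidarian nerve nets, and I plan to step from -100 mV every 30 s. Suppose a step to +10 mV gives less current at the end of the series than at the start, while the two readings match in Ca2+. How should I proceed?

Most people would lengthen the rests. For Trichoplax CaV2 in HEK-293T cells, however, Ba2+ peaks keep falling with 60 s rests, distorting current-voltage curves, although Ca2+ peaks hold. There, 50 ms at -200 mV immediately before every step steadies the current, below its initial size without that prepulse.

Whether this transfers to your channel isn't established. Repeat your +10 mV step with and without the prepulse, and plot peak against pulse number. Begin with a few cells, as -200 mV can damage seals. If the decline disappears, adopt the prepulse throughout.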